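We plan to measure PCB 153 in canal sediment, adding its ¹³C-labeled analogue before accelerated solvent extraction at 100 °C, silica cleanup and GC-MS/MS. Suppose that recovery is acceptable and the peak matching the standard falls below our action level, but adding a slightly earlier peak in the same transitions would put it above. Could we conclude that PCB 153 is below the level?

**Best answer:** Heating a sample before identifying its contents does raise a question, since preparation can manufacture relatives of the target. In protein crystallography, an enzyme supplied to phosphorylate one site probably sometimes modifies a linker too, inviting a mistaken assignment. Closer to your work, this extraction helps convert native and labeled 6'-OH-BDE 100 into an earlier-eluting isomer, so both peaks must be summed in each channel.

That requires a molecule able to react under the conditions used. PCB 153 is highly inert and doesn't isomerize in solvent at 100 °C. Your neighboring peak is something else, probably another hexachlorobiphenyl. So yes: integrate only the matching peak, calculate the ordinary isotope ratio, and report PCB 153 as below the level.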